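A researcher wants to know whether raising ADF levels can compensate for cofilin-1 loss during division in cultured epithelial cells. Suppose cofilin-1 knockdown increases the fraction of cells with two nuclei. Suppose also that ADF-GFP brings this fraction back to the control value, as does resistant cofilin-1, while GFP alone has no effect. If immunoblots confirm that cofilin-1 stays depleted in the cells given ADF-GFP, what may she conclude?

The decisive detail is that the fusion succeeded in replacing the other protein. Positive and negative results carry different burdens in this kind of experiment.

Had the fusion failed, the interpretation would have remained open. A small actin-binding protein carrying a large fluorescent partner can fall short of replacing its paralog even when it corrects its own depletion and its untagged form does substitute. She would then have needed untagged ADF, with its expression and self-rescue checked, before calling the function unique to cofilin-1.

Here there is no failure to explain. Whatever effect the tag may have, the fusion supplies enough activity for the task. The GFP control shows that the vector and fluorescent protein do not account for recovery, and the blot excludes a return of cofilin-1. Her question requires no further construct.

As with any add-back, the finding applies to the amount expressed and the outcome scored. She should conclude that ADF, supplied as this fusion at this level, compensates for cofilin-1 in preventing binucleation.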